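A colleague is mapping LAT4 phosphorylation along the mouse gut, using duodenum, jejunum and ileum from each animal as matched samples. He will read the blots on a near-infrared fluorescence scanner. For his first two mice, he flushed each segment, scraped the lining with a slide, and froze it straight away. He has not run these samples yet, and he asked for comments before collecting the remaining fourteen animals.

The lining was scraped while still coated in mucus and digestive proteases. Scraping probably ruptures cells into that mixture, and LAT4 can end up too degraded to quantify even with rapid freezing. A sensitive scanner cannot restore it. Matching within animals will not cancel the loss either, because protease activity varies along the gut.

The essential change is to wash well and lift off intact villi before lysis. Phosphorylation changes can still be detected afterward. He should stay at 0–4°C, use calcium- and magnesium-free PBS, and add protease and phosphatase inhibitors at collection, at lysis, and ideally alongside the EDTA.

1. Slit each segment and wipe off mucus with a coverslip at 45°, sparing the mucosa.
2. Cut 1–2 cm pieces and wash three times in 20 mL PBS, shaking hard for 10 seconds per wash.
3. Rotate slowly in PBS with 2 mM EDTA for 30 minutes, then pour off the liquid.
4. Collect one fraction by five gentle inversions in 20 mL PBS, and another by 15 vigorous inversions in fresh PBS. Check both for villi.
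5. Pellet at about 400 × g for five minutes. Resuspend, spin at about 180 × g for three minutes, and keep the pellet.
6. Sonicate twice for five seconds in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Clear at 2,000 × g for 15 minutes, then centrifuge the supernatant at 100,000 × g for an hour.
8. Snap-freeze the membranes in 30 µL of that buffer and store at −80°C.
9. Incubate 15 µg in reducing Laemmli buffer for 20 minutes at room temperature, blot, and calculate (phospho-LAT4/actin)/(total LAT4/actin).

How much scraping loses is uncertain, as is any phosphorylation drift during isolation. He should pilot all three regions, checking for full-length protein and fragments, preferably beside knockout tissue.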